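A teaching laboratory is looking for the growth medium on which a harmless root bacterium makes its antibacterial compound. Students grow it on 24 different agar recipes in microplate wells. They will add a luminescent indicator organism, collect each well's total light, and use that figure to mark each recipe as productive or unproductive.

Total light equals background plus centre light plus edge light. With the indicator fixed in agar, a poorly diffusing compound removes only the centre term, so productive wells still shine. Removing the edge term requires mixing, so add the indicator in broth. Competition can shrink both terms without any antibiotic, so demand that only background remains at 24 to 48 hours: light ≤ indicator-free blank mean + 4 × blank SD. Comparing recipes this way is unvalidated, so include a known nonproducer on each.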